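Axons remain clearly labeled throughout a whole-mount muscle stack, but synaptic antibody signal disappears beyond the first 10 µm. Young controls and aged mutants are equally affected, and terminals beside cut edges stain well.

This is almost certainly poor antibody penetration. Good staining beside cut edges shows that the epitope survives and the antibody works wherever it has access. Bright deep axons argue against optical loss, and the same cutoff in young controls argues against degeneration.

The most dependable fix is to shorten the distance the antibody travels. Split the fixed muscle into thin bundles, or cut 50 to 100 µm vibratome slices so that both faces are exposed. If you need whole mounts, work through these causes in order:

- Permeabilization or incubation is probably insufficient. Remove overlying sheath, permeabilize in 0.5 to 1% Triton X-100 for a few hours, and keep 0.3 to 0.5% in the antibody solutions. Rock in primary for two to three days at 4°C and secondary for one to two days, with several hour-long washes after each.
- Fixation may be too heavy. Try 4% PFA for 20 to 30 minutes on small dissected pieces, and avoid glutaraldehyde.
- Superficial binding sites may be using up the antibody, especially if the rim is very bright. Increase the volume, double the concentration, and replenish it after a day.

For a quick confirmation, cut across an already stained sample and image the new face. A stained rim around a dark core confirms an access problem. If the core is bright, the synaptic channel is being lost optically, so use a better index-matched mountant or a far-red dye. Reapplying only secondary to a dark face tells you which step failed, because signal will appear if the primary got in.

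Compare your current protocol, longer incubations and split tissue side by side on spare controls. If depth remains limiting, try Fab secondaries or fall back on 20 to 30 µm cryosections.

In the existing stacks, quantify only a fixed superficial zone where control staining is uniform. Deep axons without synaptic signal should not be scored as denervated.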